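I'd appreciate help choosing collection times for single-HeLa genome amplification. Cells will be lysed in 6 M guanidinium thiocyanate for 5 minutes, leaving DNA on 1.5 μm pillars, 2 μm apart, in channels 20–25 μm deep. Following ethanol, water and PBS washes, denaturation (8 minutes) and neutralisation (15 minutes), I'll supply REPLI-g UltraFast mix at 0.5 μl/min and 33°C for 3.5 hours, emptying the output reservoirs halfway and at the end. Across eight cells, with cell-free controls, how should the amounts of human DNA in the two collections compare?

The obvious expectation is similar amounts in both collections. The template stays on the pillars, fresh enzyme and nucleotides keep arriving, and each 105-minute interval delivers about 52 μl.

That could fail if branched product became entangled and choked the flow, starving the second collection. However, the pillars hold chromosomal DNA because it is long enough to drape around many posts. Released Phi29 products are typically tens of kilobases, forming coils roughly a micrometre across or less, which deform readily through gaps 2 μm wide and 20–25 μm deep. The array holds only nanolitres and is flushed within seconds, leaving free product no time to grow into large networks. Some branches will linger on the template, but a blockage would have to span the array.

The straightforward expectation therefore holds, and halfway and final collections are sensible. Measured by human-specific qPCR, since even cell-free controls can make nonspecific DNA, both should contain comparable amounts, with the second perhaps somewhat richer because amplification takes time to get going.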